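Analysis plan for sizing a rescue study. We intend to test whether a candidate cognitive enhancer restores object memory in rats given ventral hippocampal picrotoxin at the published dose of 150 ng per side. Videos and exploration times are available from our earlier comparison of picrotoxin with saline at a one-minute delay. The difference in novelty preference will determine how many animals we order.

Before calculating power, we will rescore the videos for wet dog shakes, twitching and convulsions, compare sample exploration between treatments, and check whether the deficit tracks either. This dose, and even 100 ng, can produce seizure signs in most unstressed rats and reduce sampling, so a mere anticonvulsant might appear to rescue memory. Laboratories disagree, which makes our own check essential. If either problem appears, we will pilot lower doses and size the study on a deficit that persists without them. Muscimol controls will test hippocampal dependence, because dorsal inactivation can impair even one-minute recognition.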